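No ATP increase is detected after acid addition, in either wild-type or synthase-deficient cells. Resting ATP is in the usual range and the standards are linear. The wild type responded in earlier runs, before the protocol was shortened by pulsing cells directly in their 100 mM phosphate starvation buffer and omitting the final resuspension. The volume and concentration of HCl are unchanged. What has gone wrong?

The 100 mM phosphate is almost certainly absorbing the acid, so the cells no longer experience a large enough pH jump. The omitted resuspension presumably put them into a weakly buffered solution, for which your HCl dose was chosen. Phosphate buffers strongly near pH 7, where adding 10 mM HCl would lower the pH by only about 0.2 units. ATP synthesis generally needs a jump of three units or more. Normal resting ATP and linear standards suggest that extraction and detection are fine.

To confirm this, add the usual proportion of acid to a spare portion of suspension and measure the pH before and after. Do the same with cells in the original pulse buffer, which also gives you the target pH.

The most dependable fix is to restore the final resuspension. Drain the pellet well, because even 2% carryover contributes 2 mM phosphate. To save time, spin small aliquots for one or two minutes in a microcentrifuge and resuspend them just before the assay. Alternatively, starve the cells directly in the original pulse buffer, or in 2 to 5 mM phosphate with salt to maintain osmolarity and the acid dose titrated to match. That keeps the shortcut, provided the pH holds during starvation. Keep potassium as it was in the successful runs, since it affects the membrane potential.

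You could also titrate the 100 mM suspension with more HCl, but I would make that the last choice. It takes tens of millimolar acid, exposes cells to harsh local acidity during mixing, and overshoots easily because phosphate barely buffers between pH 3.5 and 5.5.

For the next run, split one wild-type batch between the original and revised procedures, with the mutant alongside. If the final pH is right but only the original procedure works, keep the resuspension, as it may also remove substances released during starvation. If neither responds, spike ATP into an acidified, quenched sample to check that residual acid is not suppressing the luciferase.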